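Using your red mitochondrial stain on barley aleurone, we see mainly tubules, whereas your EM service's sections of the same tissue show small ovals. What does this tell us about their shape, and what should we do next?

The two results are compatible, and the mitochondria may well be tubular. An EM section is only about 70 nm thick, so it cuts a tubule into circles or ovals unless the tubule happens to lie along the section. The profiles tell you about width and internal structure, but little about length. The stain could also contribute: MitoTracker Red can make Arabidopsis mitochondria look more elongated, though this may not hold for barley or other dyes. It is also possible that light microscopy is merging closely packed mitochondria, or that preparation for EM fragmented them.

I would work through it in this order:

1. Check the existing micrographs. Sectioned tubules should give profiles with fairly constant short axes, variable long axes and the occasional very long example. Expect widths of very roughly half a micrometre.
2. Take fast confocal stacks of live cells, with a high-aperture water objective, steps of about 0.3 µm and no saturation. Add a short time series, since a true tubule bends and moves as one, while a row of separate mitochondria drifts apart. Include an unstained layer, because aleurone is autofluorescent.
3. Match the samples for hydration time and hormone treatment. Aleurone changes considerably after imbibition and with gibberellin, so split one batch between the two methods.
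4. Test the stain by expressing a mitochondrial GFP, for example by bombardment, and comparing GFP lengths in stained and mock-stained layers. Longer shapes with dye implicate the stain.
5. Test fixation by imaging stained tissue before and after the EM fixative, with a fixed, unstained control for glutaraldehyde fluorescence. This requires a dye that survives fixation. If tubules turn into beads, use smaller pieces for faster penetration, or ask about high-pressure freezing, as the thick walls make aleurone slow to fix.
6. If continuity is central to your conclusion, request serial sections or volume EM of dye-free tissue. Around 30 to 50 consecutive sections would let you follow profiles through a few micrometres, and the existing blocks may do for serial sectioning.

If the first two checks agree, you can describe the stained mitochondria as predominantly tubular, taking widths from EM and noting that dye-based lengths may be overestimates. To call them normally tubular, confirm it without dye by step 4 or 6.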